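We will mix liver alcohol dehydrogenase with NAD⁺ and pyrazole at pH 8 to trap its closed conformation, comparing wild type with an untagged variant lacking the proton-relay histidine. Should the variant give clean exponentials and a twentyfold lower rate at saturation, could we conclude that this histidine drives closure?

Reviewer's comment: Your perturbation touches the means of detection, so a change in detection could pass for a change in the protein's motion. In Raman microscopy of liquid crystals, the voltage that turns the molecules also distorts the focus, exaggerating differences between depths. Here, bound pyrazole must shed a proton, and you are removing part of its exit route. You could blame closure for slow chemistry.

The conclusion would therefore not follow, because saturation cannot hurry a first-order step after binding. Please follow tryptophan quenching with a fast trap, starting with 4–30 mM trifluoroethanol, and compare caprate and pyrazole in both proteins. Since closure comes first, its constants must be independent of the trap. Reject any model that violates this, and fit closure from the fastest trap's curves.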